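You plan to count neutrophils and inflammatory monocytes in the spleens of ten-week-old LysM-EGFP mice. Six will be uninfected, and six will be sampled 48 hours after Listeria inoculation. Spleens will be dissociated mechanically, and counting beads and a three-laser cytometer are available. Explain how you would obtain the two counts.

**Model answer.** The convenient identifier, reporter brightness, was characterised in unperturbed animals. A perturbation can detach a marker from what it normally signifies. In yeast meiosis, release of the protein Cdc14 signals chromosome separation, yet in certain checkpoint mutants it often comes beforehand, for unknown reasons.

The pattern recurs here, with infection as the perturbation. Brighter monocytes would inflate the neutrophil count, while dimmer neutrophils would reduce it.

In established splenic Listeria infection, the two EGFP distributions largely coincide, so the resting rule cannot identify either population. I would gate CD11b-positive cells, count Ly6G-positive, Ly6C-intermediate events as neutrophils and Ly6G-negative, Ly6C-high events as monocytes, and convert to totals with the beads. I would trust brightness only where these independent gates confirmed its separation.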